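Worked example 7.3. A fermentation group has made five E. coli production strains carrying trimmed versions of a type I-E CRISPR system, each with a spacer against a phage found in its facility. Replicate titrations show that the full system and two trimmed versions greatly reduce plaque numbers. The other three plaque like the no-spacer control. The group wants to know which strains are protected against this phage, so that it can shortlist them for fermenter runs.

A strain can allow normal plaque formation and still retain some DNA interference, presumably because repeated rounds of infection mask a partial defence. This matters when the aim is to distinguish weak activity from none. In that case, one transforms pre-induced cells with target, escape-mutant and empty plasmids.

Here the group is asking about phage protection itself, and the titrations measure that directly. A strain that hinders a plasmid but lets this phage plaque freely would not make the shortlist, so transformation data would not change the decision.

Proceed with the usual analysis. For each replicate, divide the titre on the test strain by the titre of the same phage stock on the no-spacer control. This is the efficiency of plaquing. Summarise the log values with confidence intervals, and compare each trimmed version with the full system. Shortlist the two versions that reproducibly suppress plaques, and confirm their performance under production conditions. Report the other three as giving no detectable protection against this phage, which is all the decision requires.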